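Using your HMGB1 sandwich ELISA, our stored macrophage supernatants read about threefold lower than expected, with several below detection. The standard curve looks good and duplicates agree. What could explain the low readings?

The likeliest explanation is that HMGB1 has been lost or become harder to detect in the stored samples. A good curve only validates detection of the standard in diluent.

1. Storage may have caused degradation or adsorption, especially at 4°C or with repeated thawing. Clear supernatants promptly and keep single-use aliquots in low-binding tubes at −80°C.
2. Serum proteins and other binding partners can mask HMGB1. Test twofold and fourfold dilutions of a higher sample, and spike standard into both sample and unused medium. Rising dilution-corrected values or recovery below about 80% indicate interference, so dilute where possible and prepare standards in matching medium.
3. HMGB1 oxidises readily, which may alter recognition by some antibody pairs. Treat sample and standard with 5 mM DTT for 30 minutes, then quench with excess NEM or desalt to protect the antibodies. A selective rise in the sample supports this explanation.
4. Release may really be low, since LPS responses vary with cells and timing. Include freeze-thaw lysed cells as a positive control, and try less medium or a 24-hour collection.

Run these checks on one plate, comparing fresh and stored supernatants. If they are inconclusive, use a reducing Western blot with known HMGB1 amounts and a medium-only lane. More HMGB1 by blot than by ELISA points to masking, while low values in both suggest loss or limited release.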